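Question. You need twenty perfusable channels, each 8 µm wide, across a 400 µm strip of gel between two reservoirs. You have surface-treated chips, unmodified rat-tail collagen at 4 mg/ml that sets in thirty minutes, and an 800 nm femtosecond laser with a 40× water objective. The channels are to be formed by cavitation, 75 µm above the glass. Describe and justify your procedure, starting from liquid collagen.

Model answer. Cavitation pushes material aside with gas, and leaves the walls to support themselves afterwards. Becoming solid does not guarantee that a material can do this. A young network may let the space close, probably because its crosslinking is incomplete.

Here the thirty minutes tell us only when the collagen stops flowing. Channels written at that point close as their bubbles collapse. Since bubbles can last from tens of seconds to two hours, an immediate image could show twenty apparent successes in a chip that will never perfuse.

I would therefore cast and set the collagen, then keep it hydrated for about 24 hours before writing. That interval is known to work for this preparation, although the minimum is unknown. In a spare gel of the same age, I would start at 1.2–1.4 W and vary the scan speed at the working depth to find a dose that leaves 8 µm lumens. I would then write the channels, wait for all the gas to disappear, measure cross-sections by confocal reflectance, and confirm that 0.5 µm fluorescent beads pass between the reservoirs.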